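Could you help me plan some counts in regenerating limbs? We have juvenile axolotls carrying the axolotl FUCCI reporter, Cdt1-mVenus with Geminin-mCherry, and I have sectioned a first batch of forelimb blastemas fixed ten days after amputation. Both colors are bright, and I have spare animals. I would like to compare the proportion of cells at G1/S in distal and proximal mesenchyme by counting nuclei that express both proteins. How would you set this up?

Those counts could include G2/M cells, because this reporter turns double-positive again before division. Give your spare animals EdU up to fixation, for longer than G2 plus M but too briefly for labeled daughters to reach G1/S. Score EdU-negative double-positive nuclei as G1/S, since they have yet to replicate, and EdU-positive ones as G2/M. A short pulse misses both.

Findings vary between labs, and the split in limb is unmeasured, so verify the color order in live blastema cells. Adjust the pulse until mitoses are labeled and mVenus-only nuclei essentially are not.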